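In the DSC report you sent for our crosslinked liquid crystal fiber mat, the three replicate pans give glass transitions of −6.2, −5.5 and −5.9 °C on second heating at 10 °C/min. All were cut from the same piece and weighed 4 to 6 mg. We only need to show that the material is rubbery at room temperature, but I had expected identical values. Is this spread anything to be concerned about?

No, that spread is normal. Your three values average −5.9 °C and span only 0.7 °C, which is good agreement for a glass transition by DSC.

Replicates commonly differ by about a degree, even when cut from one piece. A fiber mat contacts each pan a little differently, and because the transition is a broad step, small changes in baseline placement shift the calculated midpoint.

Room temperature is roughly 25 to 30 °C above the transition, so the data support describing the crosslinked material as rubbery, and no repeats are needed. You could report it as "Tg = −5.9 ± 0.4 °C (mean ± standard deviation, n = 3, second heating at 10 °C/min)."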